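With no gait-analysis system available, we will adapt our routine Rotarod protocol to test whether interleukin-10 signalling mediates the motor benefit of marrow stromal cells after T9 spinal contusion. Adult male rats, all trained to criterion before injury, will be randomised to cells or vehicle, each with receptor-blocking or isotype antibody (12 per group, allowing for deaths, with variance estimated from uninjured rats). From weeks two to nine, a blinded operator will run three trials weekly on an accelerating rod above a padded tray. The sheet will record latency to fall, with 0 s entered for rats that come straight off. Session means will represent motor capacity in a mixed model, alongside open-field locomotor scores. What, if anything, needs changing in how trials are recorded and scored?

Latency to fall reflects motor capacity when a rat can stand on the rod, tries to stay there and comes off only when it cannot keep pace. Pretraining shows that this holds before injury, while randomisation and blinding guard against allocation and operator bias. None of these ensures that it holds after contusion.

At week two, some rats may lack hindlimb weight support. Their zeros are real failures, but a pile of them would hide differences in recovery and strain an ordinary mixed model. Your open-field scores will help distinguish these animals, although variance from uninjured rats may overstate your power.

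A rat that comes straight off may also be able but unwilling. Over eight weeks it can learn that stepping onto a padded tray ends the trial harmlessly, and pain could encourage this. Two 90 s runs and one jump entered as zero would average 60 s, erasing a third of its demonstrated performance. Conversely, clinging by the forelimbs adds time without hindlimb stepping. These errors need not balance across groups, because recovery changes which rats can jump, and interleukin-10 blockade could affect pain or motivation. That could mimic or mask the interaction you are testing, and latency alone cannot separate the causes afterwards.

I would therefore keep the protocol but change the scoring in two ways. First, have the blinded operator record the actual time and how each trial ended, using predefined categories of unable to stand, fell, jumped or refused, clung passively, or reached the time limit. Stop the clock when passive clinging begins. Second, reserve zero for demonstrated inability, and analyse the ability to perform alongside latency among valid attempts. Treat jumps and refusals as incomplete trials, reporting them by group and checking whether excluding them changes your conclusion.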